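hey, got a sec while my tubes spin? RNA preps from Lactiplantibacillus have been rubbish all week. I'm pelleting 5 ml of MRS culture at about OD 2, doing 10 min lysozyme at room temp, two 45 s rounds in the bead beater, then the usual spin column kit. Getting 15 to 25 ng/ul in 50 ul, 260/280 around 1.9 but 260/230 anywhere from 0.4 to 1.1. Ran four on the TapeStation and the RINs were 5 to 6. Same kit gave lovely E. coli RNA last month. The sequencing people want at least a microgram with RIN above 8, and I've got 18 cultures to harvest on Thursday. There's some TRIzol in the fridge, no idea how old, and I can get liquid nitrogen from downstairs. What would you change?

I'd harvest earlier, at OD 0.6 to 1 if your experiment allows, and drop the lysozyme. Older cells are harder to break, and RNA degrades during that incubation.

Spin 10 ml cold for three minutes, drain thoroughly and snap freeze. Add the kit's lysis buffer with mercaptoethanol to frozen pellets, then beat with 0.1 mm beads for four 45 s rounds, icing between. Your 260/230 is probably guanidine carryover, so add an extra final wash and a dry spin, then elute in 30 µl.

Try two spare cultures before Thursday and check their RINs. If they're still low, bead beat in TRIzol (borrow a fresh bottle) and column purify the aqueous phase. All 18 pellets will keep at minus 80 until the method works.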